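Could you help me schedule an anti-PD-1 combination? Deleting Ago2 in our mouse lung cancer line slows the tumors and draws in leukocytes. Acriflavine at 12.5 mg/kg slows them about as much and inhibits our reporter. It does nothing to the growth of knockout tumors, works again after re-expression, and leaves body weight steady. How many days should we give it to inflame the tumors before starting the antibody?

Find out first whether it inflames them. Acriflavine also inhibits topoisomerases and reaches dividing immune precursors. Where deletion might triple leukocytes, plan for the drug to halve them, and possibly to work without lymphocytes. Your controls would miss both outcomes.

Before ordering antibody, run drug against vehicle and knockout against wild type in normal and Rag2-deficient mice. For each pair, divide mean tumor volume with the intervention by the control mean, and test the intervention-by-host interaction on log volumes. A ratio that rises toward 1 in deficient mice means the benefit needs T or B cells. An equally low ratio means it does not.

Also count CD45+ cells and subsets per milligram around day five and later. If they drop, look for wider losses in blood, spleen and treated knockout tumors.

Schedule the combination only if immune dependence and the direction of infiltration both match deletion. Otherwise, evaluate another inhibitor first. Evidence for this reversal is narrow and labs disagree, so let your own counts decide.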